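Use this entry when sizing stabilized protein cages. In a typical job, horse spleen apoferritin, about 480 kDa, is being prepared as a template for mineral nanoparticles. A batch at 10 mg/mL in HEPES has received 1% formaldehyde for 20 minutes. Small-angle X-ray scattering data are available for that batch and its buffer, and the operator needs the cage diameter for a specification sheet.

Hold off on fitting a diameter. Although 1% formaldehyde is routine for cells, as little as 10 minutes can aggregate a purified protein or disturb its assembly, pushing the fitted size upward.

To diagnose the batch, measure unfixed apoferritin, subtract the matching buffer from each sample, and superimpose the curves. Extra intensity at scattering vector q under roughly 0.5 nm⁻¹ fails the batch, as does blurring of the shell's oscillations. A rise obeying I(q) ∝ q⁻⁴ indicates big, compact clumps. Use real unfixed material as well as any calculated curve, since apoferritin often contains some cage dimers already.

The main remedy is to remake the batch with BS³. Expect this NHS ester to have almost no effect on the profile at 1-10 mM for up to 60 minutes.

1. Prepare the reagent at the last moment in an amine-free buffer, such as phosphate, near pH 7.4.
2. Multiply its concentration in mM by the protein's mass in kDa, then divide by the protein's mg/mL to obtain molar excess. The starting dose of 1 mM supplies 48 molecules per cage. Reduce it for dilute stocks.
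3. Withdraw portions around a 30-minute target, for example at 10, 30 and 60 minutes. Stop each with 20-50 mM Tris, pH 8.
4. Examine them on a denaturing gel next to unfixed protein, and adopt the least treatment that joins the subunits adequately.
5. Repeat the scattering comparison, and fit only a batch that passes.

For a process restricted to formaldehyde, 0.1% (33 mM) mostly retains the profile for about 20 minutes. Quench at 10-20 minutes using 500 mM Tris, pH 8, and load gels without heating. If linkage is poor, move to another reagent first.

Glutaraldehyde, methanol-free formaldehyde and cleanup by gel filtration are unproven remedies. The recommended doses also draw on a narrow range of proteins near 8-10 mg/mL, which makes the final comparison necessary for each new cage.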